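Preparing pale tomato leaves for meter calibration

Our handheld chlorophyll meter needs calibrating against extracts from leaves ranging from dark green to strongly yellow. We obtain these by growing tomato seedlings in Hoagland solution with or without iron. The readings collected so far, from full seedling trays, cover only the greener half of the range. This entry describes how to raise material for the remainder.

1. Pilot lower densities, such as 100 and 400 ml per seedling, beside the usual tray. Adding seedlings to consume trace iron can backfire, because crowding keeps iron-starved Arabidopsis greener. Tomato may differ, so these volumes are only starting points.
2. Remove iron alone, leaving manganese and zinc at full strength. In Arabidopsis, both enter through the induced iron-uptake machinery and seem to intensify yellowing.
3. Record concentration × volume ÷ seedling number for each metal. Doubling the occupants halves each one's allowance even though the recipe is unchanged.
4. Maintain sulphate and renew all trays together. Sulphur shortage can soften symptoms, and old solution may run low on manganese and zinc.
5. Grow iron-fed seedlings at every density, to reveal effects of spacing alone.
6. Take meter readings on newly formed leaves, then extract discs in pure acetone in darkness. Chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8, where A is absorbance. Multiply by extract volume and divide by disc area.
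7. Adopt the density giving the lowest values without iron, since these extend the calibration furthest.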